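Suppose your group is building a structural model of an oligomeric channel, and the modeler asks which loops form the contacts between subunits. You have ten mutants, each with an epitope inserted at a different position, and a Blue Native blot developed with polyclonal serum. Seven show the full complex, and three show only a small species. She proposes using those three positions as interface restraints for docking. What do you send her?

Send no restraints yet, because a detection failure would become a false contact in her model. Those three mutants might assemble into complexes that the serum binds poorly, even while it lights up their smaller forms. Probe parallel native blots with the serum and a tag antibody. Then test conductance or transport, since both antibodies can overlook a complex. Keep a position as a candidate only when both reveal nothing but smaller forms and function shifts accordingly. Even then, tell her it is tentative, because an insertion can disturb assembly from far outside the interface.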